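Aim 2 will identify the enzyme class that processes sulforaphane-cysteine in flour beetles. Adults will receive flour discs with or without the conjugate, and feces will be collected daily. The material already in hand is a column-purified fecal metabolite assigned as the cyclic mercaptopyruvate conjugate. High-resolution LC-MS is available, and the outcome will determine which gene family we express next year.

This metabolite can arise through transamination or spontaneously, during purification, from a 4-amino precursor that keeps the cysteine nitrogen. Our primary analysis will therefore use fresh crude extracts, searching for an earlier peak 0.984 Da lighter. If that peak gains four daltons after feeding the [¹³C₃,¹⁵N]cysteine conjugate, we will prioritize enzymes that oxidize amino groups. If it is missing from fresh samples and short incubations, and turnover requires a keto acid, we will pursue aminotransferases. Because the conversion is documented for only one beetle species, we will check for it after every cleanup step.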